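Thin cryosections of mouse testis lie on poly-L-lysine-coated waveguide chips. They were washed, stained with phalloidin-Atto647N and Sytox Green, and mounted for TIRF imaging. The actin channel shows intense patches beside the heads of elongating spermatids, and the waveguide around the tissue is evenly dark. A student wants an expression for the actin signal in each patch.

Each pixel records tissue signal plus background plus any deposited label. Dense deposits are expected on these chips when phalloidin shares a section with CellMask, which calls for separate sections. Here its only partner is a nuclear stain, with which it combines cleanly, so the deposit term drops out.

Summing over a patch of n pixels therefore gives S = A + nb, where A is the actin signal and b is the mean local background. Outline each patch as usual, measure b nearby, and report A = S − nb.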